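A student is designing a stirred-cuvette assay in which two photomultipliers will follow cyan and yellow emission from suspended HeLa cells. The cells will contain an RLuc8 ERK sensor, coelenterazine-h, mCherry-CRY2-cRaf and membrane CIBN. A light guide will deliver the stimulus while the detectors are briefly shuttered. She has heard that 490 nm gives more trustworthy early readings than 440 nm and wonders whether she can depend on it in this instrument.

**1. Which step matters most?**

She should filter the stimulus to pass 490 nm and block 440 nm. Five seconds at 440 nm, around 1 to 2 mJ/cm², reduces cyan emission and increases yellow/cyan without any switch, imitating ERK activation. Brightness returns within two minutes. Shutters cannot prevent this, because the dimming occurs in the luciferase reaction.

**2. How dependable is the longer wavelength?**

It works for this combination of switch, sensor and substrate. CRY2 is activated, and cyan and the ratio are unaffected even by five seconds at 180 µW/cm². A single 100 ms exposure at 55 µW/cm² is a suitable start. Her light guide may illuminate the suspension unevenly, so she should promptly examine a pulsed sample for mCherry at the membrane.

**3. How does she settle on the final pulse?**

She fills a cuvette with substrate and sensor cells lacking CRY2, then records both channels and their ratio before the pulse and for three minutes after it. Any ratio shift calls for a lower dose and a repeat of both checks. She keeps the 490 nm pulse that produces recruitment with an unchanged control ratio.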